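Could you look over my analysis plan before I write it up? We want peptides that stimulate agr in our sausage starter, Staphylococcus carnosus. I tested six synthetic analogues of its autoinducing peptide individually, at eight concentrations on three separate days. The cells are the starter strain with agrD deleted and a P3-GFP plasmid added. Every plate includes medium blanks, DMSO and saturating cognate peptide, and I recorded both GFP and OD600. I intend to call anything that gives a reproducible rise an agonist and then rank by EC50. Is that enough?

Yes, that is enough for your question, because you measured the starter's receptor in the starter itself.

I would have asked for more if you had installed its AgrC and AgrA in Bacillus subtilis. That host can make a native inhibitor look like an agonist. With S. aureus AgrC-I, for instance, the inhibitor AIP-III produces a little over two-thirds of the cognate effect. Peptide-independent AgrA activity can also leave a mere twofold gap between the controls. You could then trust neither the direction nor the magnitude to carry over, and would need competition assays followed by a native reporter. Your experiment starts where that process ends, so proceed as follows.

1. Remove the medium background from GFP and OD600, then take their ratio, F, for each well.
2. Inspect the growth readings. Flag doses that clearly reduce OD600, since a small denominator can inflate F, and make sure DMSO was matched across wells.
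3. Normalize within each plate using 100 × (F_analogue − F_DMSO)/(F_cognate − F_DMSO). Leave negative values in, since clipping them biases the averages.
4. Call an analogue an agonist if its signal climbs with concentration, beyond the scatter of the DMSO wells, on all three days.
5. Fit a four-parameter logistic curve to each agonist for each day. Average the log EC50 values and report their spread. Avoid quoting an EC50 for a curve that never reaches a plateau.
6. Rank by potency, showing the maximum response in the next column. Label compounds that plateau well short of the cognate peptide as partial agonists, since a low EC50 does not guarantee strong stimulation.

State the strain, medium and reading time in your methods, and write up the results as effects on S. carnosus agr under those conditions.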